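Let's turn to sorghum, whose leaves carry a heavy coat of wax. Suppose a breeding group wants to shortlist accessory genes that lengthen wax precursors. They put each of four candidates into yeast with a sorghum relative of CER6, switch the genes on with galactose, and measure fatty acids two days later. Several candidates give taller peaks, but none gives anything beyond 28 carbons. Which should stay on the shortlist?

All four should, for now. You have asked these proteins the question under just one set of conditions, and the conditions can decide the answer. With maize proteins, a partner that looks like a mere booster after galactose induction can lengthen chains under constitutive expression. We can't assume that sorghum behaves identically, but we can check.

Reclone the synthase and candidates behind GPD on high-copy plasmids. Give the cells selective glucose medium and 72 hours at 30°C. Take that as a package, please, because nobody has isolated the ingredient that matters. And use an ordinary wild-type diploid, because a haploid stripped of elongase genes may hide the very activity you want.

Beside each pair, grow empty vector and each gene alone. Show with standards that you could see a little 30:0 or anything longer. Then keep two scores, one for how much and one for how long. A longer chain found only with the pair earns a repeat in another diploid. Before anyone breeds for that gene, check its role in plants.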